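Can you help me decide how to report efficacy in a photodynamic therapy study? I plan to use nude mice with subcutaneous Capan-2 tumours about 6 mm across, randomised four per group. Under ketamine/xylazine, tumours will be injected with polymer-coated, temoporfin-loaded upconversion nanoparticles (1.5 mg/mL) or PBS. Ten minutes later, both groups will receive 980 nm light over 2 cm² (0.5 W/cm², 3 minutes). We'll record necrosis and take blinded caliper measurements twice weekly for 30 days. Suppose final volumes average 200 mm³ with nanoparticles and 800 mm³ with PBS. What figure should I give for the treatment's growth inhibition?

Let's first ask what separates our groups. Water absorbs 980 nm light, so the laser could heat the tumours. We deliver 90 J/cm² over three minutes, which should give roughly several degrees of warming in an anaesthetised, usually cool mouse. Damage in that time would need temperatures in the upper forties Celsius, which is unlikely. More importantly, the PBS tumours get the same light, and the particles absorb little compared with tissue water, so heating cannot reasonably explain a fourfold difference.

Could the formulation act without light? Temoporfin has low dark toxicity, so that is unlikely to dominate, although we would need an unirradiated nanoparticle group to prove the mechanism. It doesn't affect our estimate for the combined treatment.

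Now the arithmetic. Treated over control is 200/800, or 25%, and inhibition is one minus that.

So we report 75% tumour growth inhibition at day 30, based on final volumes, for nanoparticles plus light versus PBS plus light. We should state the formula, because subtracting a starting volume of roughly 110 mm³ gives about 87% instead. Either way, we describe slowed growth, since the treated tumours still enlarged.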